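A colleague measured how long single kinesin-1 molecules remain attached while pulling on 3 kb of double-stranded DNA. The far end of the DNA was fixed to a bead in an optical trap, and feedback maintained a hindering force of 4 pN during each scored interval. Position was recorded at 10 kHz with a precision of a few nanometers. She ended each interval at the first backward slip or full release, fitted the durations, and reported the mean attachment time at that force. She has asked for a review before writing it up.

Her approach is appropriate. Kilobase DNA can complicate run durations when it trails freely behind a motor. It then slows diffusion enough that a detached motor probably rebinds before escaping, and ordinary imaging joins the separate runs. For kinesin-1 with DNA of this length, that can add roughly 35-50% to the apparent duration, although the estimate is tentative.

Here the DNA is held by a trapped bead and is under 4 pN of tension. When the motor lets go, it is pulled backward instead of lingering where it detached. Even if it catches the microtubule again, the displacement marks the break, and she already ends the interval there. The analysis can proceed through the usual steps.

1. Select the portions of each trace in which the force has reached its set value, and start timing there.

2. Apply one slip threshold to all traces, set clearly above the position noise. End each interval at the first slip or full release, and count renewed stepping at the set force as a new interval.

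3. Mark intervals cut short by the end of the recording or the feedback range as censored, since those endings are not detachments.

4. Choose one minimum duration and discard shorter intervals. For an exponential distribution, estimate τ by summing the time beyond that minimum over all retained intervals, including censored ones, and dividing by the number of observed detachments.

5. Compare the fit with the survival curve, and bootstrap over molecules to obtain a 95% confidence interval.

6. Report τ and the detachment rate 1/τ together with the force, buffer, and slip threshold. As in any trapping experiment, slips smaller than the detection limit go uncounted.

She should not divide her result by a factor meant for freely trailing cargo, because that would make the attachment time too short. The fitted value can be written up as the attachment time at 4 pN.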